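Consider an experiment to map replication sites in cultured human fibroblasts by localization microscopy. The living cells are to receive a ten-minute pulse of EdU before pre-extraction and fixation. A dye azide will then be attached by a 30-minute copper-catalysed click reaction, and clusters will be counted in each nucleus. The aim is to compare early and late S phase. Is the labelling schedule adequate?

Reaction time needs special thought when terminal transferase adds a bulky dye-dUTP to DNA ends in fixed human cells. There, short incubations or abundant natural dNTPs reportedly yield fewer signals, which may or may not represent lost breaks, so conditions are ranked by the difference between damaged and untreated cells.

In this experiment, the cells' own polymerases incorporate EdU before fixation, and the dye is attached chemically. No transferase step exists to be tuned. Use the ordinary 30-minute click reaction, with the customary no-EdU control, and count the replication sites.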